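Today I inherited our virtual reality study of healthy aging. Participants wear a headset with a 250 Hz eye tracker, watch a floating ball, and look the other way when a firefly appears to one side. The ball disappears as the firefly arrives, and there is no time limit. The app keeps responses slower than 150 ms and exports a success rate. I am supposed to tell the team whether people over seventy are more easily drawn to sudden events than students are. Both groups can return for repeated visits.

The success rate won't settle this. Older people who wait longer could match the students despite a stronger reflex, while occasional confusion about the rule could make them look more distractible. I need to know how accuracy changes with the time available to see the firefly.

The old logs may show errors at 160–250 ms, as unhurried human tasks often do, but those latencies can't prove a cause. Changing the task matters most, so here is my order of work.

1. I'll remove the 150 ms cutoff. Under urgency it would discard both the guesses and the strongest capture, near 100 ms.
2. After a second of fixation, the ball will vanish as the order to move within 450 ms. The firefly will show for 100 ms after a random gap of 0–350 ms. Moving before it appears will be allowed.
3. I'll measure display and tracker delays, then compute saccade onset minus true firefly onset. I want coverage of 0–300 ms, especially 70–170 ms, which means several thousand trials each after practice has leveled off.
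4. I'll label first saccades within 45° of the goal correct and within 45° of the firefly wrong, tallying the others apart. With gaps pooled, I'll plot correct / (correct + wrong) per person in sliding 40 ms bins and fit the larger of a sigmoid descending from 0.5 and an ascending one.
5. I'll compare the upward 75% crossing first. For capture, I'll average max(0, 0.5 − accuracy) across a preset early window. For lapses, I'll use errors only after each group's curve flattens, extending the deadline if necessary.
6. I'll bootstrap trials for confidence limits, vary the angular criterion and look for consistency among participants.

Not every lab gets the same picture, so I'll pilot both ages and check that curves begin near 50% and show a dip. If early trials remain scarce, I can report only the plateau.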